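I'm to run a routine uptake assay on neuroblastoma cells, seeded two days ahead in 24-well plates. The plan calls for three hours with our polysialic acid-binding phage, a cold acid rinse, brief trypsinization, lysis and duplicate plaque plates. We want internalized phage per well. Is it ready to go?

I'd be breaking up a whole sample and calling the yield "inside", which sweeps in anything stuck to its boundary. Ground-up lymph nodes mislead that way: bacteria lodged in the capsule form colonies without ever reaching the immune tissue. My capsule is the cell surface, and leftover phage there would exaggerate uptake.

Can I trust the rinse? Acid can injure these cells and still leave this phage bound, and proteases don't fully inactivate it, so trypsin won't rescue me.

I'll displace it with 1 mg/mL soluble polysialic acid in medium, using three fresh changes of five minutes at 37 °C, then five PBS washes. I'll carry matched cells through everything except lysis, check that their titer is comparatively small, and subtract it.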